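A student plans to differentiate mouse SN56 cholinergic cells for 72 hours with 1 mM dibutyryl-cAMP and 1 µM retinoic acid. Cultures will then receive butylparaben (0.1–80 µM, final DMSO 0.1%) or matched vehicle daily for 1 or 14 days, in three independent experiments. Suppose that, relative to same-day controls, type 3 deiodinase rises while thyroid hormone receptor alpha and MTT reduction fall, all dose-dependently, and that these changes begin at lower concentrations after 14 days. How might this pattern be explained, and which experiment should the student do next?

The obvious reading is that butylparaben weakens thyroid hormone signalling and that this harms the cells. More type 3 deiodinase would inactivate more T3 and T4, while less receptor alpha would blunt the response to what remains. Lower MTT reduction indicates fewer or less metabolically active cells, and the shift at 14 days suggests cumulative effects.

Could two weeks in DMSO produce this instead? A concentration of 0.1% is generally well tolerated, and it is identical at every dose and in the same-day controls. Any effect of the solvent or of culture age is already in the baseline, and a constant amount of DMSO cannot generate a butylparaben dose response.

The pattern therefore holds as an effect of butylparaben, with reduced thyroid signalling a plausible cause of the toxicity. To test that link, the student should repeat both exposures with type 3 deiodinase knockdown, added T3, or both, alongside matched controls, measuring a T3-responsive gene, MTT reduction and viable cell counts. Rescue would show that impaired thyroid signalling contributes to the damage.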